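When naive mouse CD4 T cells are activated on plate-bound antibodies with TGF-β, anti-IFN-γ and anti-IL-4, roughly 40% become CXCR5+FoxP3+ T follicular regulatory (Tfr)-like cells. Borrowing the usual Treg or T follicular helper (Tfh) supplements costs you these cells. Added IL-2 suppresses CXCR5, while IL-6 plus IL-21 leaves almost no FoxP3+ cells by day 3.5.

Early TGF-β drives both markers, although whether it raises CXCR5 directly or partly by damping IL-2 signalling isn't established. The culture's own IL-2 supports FoxP3 without shutting off CXCR5. Blocking IL-2 lowers overall FoxP3 and favours CXCR5+FoxP3− cells, with no established gain or loss in double-positives.

1. Seed 4×10⁴ naive cells in 200 µL per well of a flat-bottom 96-well plate coated with anti-CD3 and anti-CD28 at 2 µg/mL each. Other densities aren't established, so scale up by adding wells.
2. Add 5 ng/mL TGF-β at seeding. Delaying it by a day gives FoxP3 with almost no CXCR5.
3. Add anti-IFN-γ and anti-IL-4 at the same time. A conventional starting dose is 10 µg/mL each, which may need titrating. Leave out IL-2, anti-IL-2, IL-6 and IL-21.
4. On day 3.5, stain for CXCR5 and intracellular FoxP3, gating against a well without TGF-β. Earlier readings can mislead, because double-positives are still emerging, while those formed with added IL-6 and IL-21 do not last.
5. Keep TGF-β in the medium if you replate, because CXCR5 falls markedly without it.

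These mixed cultures suppress B-cell switching to IgG1 in coculture. Their behaviour after transfer into mice isn't established, nor is the recipe's performance with human cells, other sera or priming by antigen-presenting cells.

If you change the system, compare replicate wells given this minimal recipe, the recipe without TGF-β, and three separate additions: 40 ng/mL IL-2, 10 µg/mL anti-IL-2, and your usual IL-6 plus IL-21. Counting double-positives on day 3.5 shows which yields most, but not why, or whether they suppress. Keep an addition only if it reproducibly improves yield. If nothing beats the no-TGF-β control, check TGF-β timing and activity before continuing.

The usual supplements remain right for other goals. Use TGF-β with IL-2 for ordinary induced Tregs, and TGF-β with IL-6 and IL-21 for FoxP3-negative Tfh cells. Tregs sorted from immunised mice are an exception, yielding double-positives in either that second mixture or the minimal recipe. Culture-induced Tregs give CXCR5+ cells that mostly lack FoxP3 in that mixture, so convert them by splitting 1:8 on day 3.5 onto freshly coated wells with the minimal recipe for another 3.5 days.

To make Tfr-like cells from naive mouse cells, use only TGF-β and the two blocking antibodies from activation.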